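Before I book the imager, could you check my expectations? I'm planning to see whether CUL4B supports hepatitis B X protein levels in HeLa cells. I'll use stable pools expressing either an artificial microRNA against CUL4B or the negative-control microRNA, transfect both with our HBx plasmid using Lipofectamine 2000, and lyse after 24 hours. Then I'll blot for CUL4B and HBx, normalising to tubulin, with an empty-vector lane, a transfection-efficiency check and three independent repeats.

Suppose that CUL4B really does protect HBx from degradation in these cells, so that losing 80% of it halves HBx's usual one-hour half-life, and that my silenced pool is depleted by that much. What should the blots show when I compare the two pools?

The HBx band reflects the balance between synthesis and degradation. With half-lives of 60 and 30 minutes, the protein adjusts to its synthesis rate within a few hours, so both pools should be near steady state at 24 hours. At equal synthesis, abundance is proportional to half-life, and dilution by cell division is too slow to matter.

The artificial microRNA could also repress partly matching transcripts, which the negative control would not reveal. To erase or mimic the predicted effect, however, an unintended target would have to shift HBx synthesis or turnover about twofold. Nothing here suggests that, and the transfection check would catch a large change in delivery. Rescue with microRNA-resistant CUL4B would strengthen a later causal claim, but this possibility does not alter the prediction.

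Lipofectamine 2000 and plasmid DNA can stress cells, and HBx can add toxicity. Both pools receive the same treatment, so distortion would require substantial selective loss of expressing cells from one pool within a day. That is unlikely at ordinary doses and should show in the transfection check. Tubulin has no evident reason to change appreciably.

The lysis buffer also determines which HBx reaches the gel, because some overexpressed HBx can pellet after mild detergent extraction. Losing the same fraction from both pools leaves the ratio intact, and lysing directly in SDS buffer largely removes the concern.

The silenced pool should therefore show CUL4B at about 20% of control and an HBx band, near 17 kDa plus any tag, at about 50% of control after normalisation. Tubulin and transfection efficiency should be similar, and the empty-vector lane should lack HBx. A twofold difference is measurable with unsaturated exposures, so the imager can be booked as planned. These blots will show reduced abundance, while demonstrating the shorter half-life itself would take a chase experiment.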